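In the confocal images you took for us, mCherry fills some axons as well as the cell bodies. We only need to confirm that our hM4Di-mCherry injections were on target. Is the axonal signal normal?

Yes, that's normal. hM4Di-mCherry is a membrane protein that travels into axons and terminals, so labelled fibres are expected, even far from the injection.

Judge targeting by where the labelled cell bodies sit, matching a low-magnification view to the atlas with the same criteria for every animal. Fibres outside the target don't count as spread. If dense labelling makes the boundary hard to see, look in single optical sections for mCherry rings around nuclei.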